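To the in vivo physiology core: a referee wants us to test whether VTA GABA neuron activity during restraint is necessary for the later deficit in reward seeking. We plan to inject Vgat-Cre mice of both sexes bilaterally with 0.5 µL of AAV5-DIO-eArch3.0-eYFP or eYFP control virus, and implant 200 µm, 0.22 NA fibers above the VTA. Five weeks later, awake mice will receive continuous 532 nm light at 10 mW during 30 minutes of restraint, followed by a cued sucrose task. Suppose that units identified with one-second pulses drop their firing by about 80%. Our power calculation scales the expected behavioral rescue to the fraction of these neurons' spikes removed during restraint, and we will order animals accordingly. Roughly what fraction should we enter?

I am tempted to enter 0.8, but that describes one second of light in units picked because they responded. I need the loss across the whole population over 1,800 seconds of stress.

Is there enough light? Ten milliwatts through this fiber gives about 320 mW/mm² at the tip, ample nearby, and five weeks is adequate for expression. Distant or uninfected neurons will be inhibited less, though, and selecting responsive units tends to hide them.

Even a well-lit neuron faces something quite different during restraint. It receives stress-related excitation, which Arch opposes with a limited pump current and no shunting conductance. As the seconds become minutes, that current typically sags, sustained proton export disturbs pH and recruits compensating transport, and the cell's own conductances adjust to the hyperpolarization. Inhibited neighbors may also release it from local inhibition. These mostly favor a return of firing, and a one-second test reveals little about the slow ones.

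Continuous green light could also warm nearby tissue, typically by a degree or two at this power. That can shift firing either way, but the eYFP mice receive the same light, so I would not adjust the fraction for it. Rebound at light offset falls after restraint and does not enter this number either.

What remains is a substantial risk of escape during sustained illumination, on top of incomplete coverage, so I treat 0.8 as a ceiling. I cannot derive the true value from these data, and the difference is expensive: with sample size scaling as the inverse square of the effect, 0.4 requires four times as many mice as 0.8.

Much depends on how soon any escape begins. The first minute is only a thirtieth of the restraint, so early fading would leave the average set almost entirely by whatever suppression remains afterward. A one-second pulse puts no floor under that.

Reasoning cannot supply the time course. It has been found experimentally for these neurons in awake mice that eArch3.0 inhibition at about 10 mW can wane within a minute, whereas eNpHR3.0 can stay effective for half an hour. The cause is unsettled, the evidence is narrow and other labs report mixed results, so it needs checking in this preparation.

I would therefore expect a fraction far below 0.8 for the plan as written, and would not order animals on a guessed value. I would switch to Cre-dependent AAV5-eNpHR3.0, keeping 0.5 µL per side, five weeks of expression and 10 mW at 532 nm. In a few optrode mice, I would record identified units through 30 minutes of restraint with and without light, using bins of seconds for the first minute and of minutes thereafter to expose any fading. The fraction of spikes removed over that whole session is the number I would enter.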